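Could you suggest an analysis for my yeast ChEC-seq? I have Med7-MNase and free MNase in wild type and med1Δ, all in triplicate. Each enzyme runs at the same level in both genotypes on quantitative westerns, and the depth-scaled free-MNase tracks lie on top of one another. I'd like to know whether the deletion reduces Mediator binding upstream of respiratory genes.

Go ahead and divide by your genotype-matched free MNase. That ratio misleads when a mutation changes the control's expression or cutting, because a moving denominator looks like altered binding. One would then reference gene ends within each library. Your blots and overlapping tracks show that your control is stable, and your fusion level is steady too.

1. Fix the respiratory gene list before looking at differences.
2. In every library, sum signal over the 500 bp upstream of each transcription start site, taking strand into account.
3. Express the sums as counts per million, check that the triplicates agree, and average them. Set aside windows where the control is too sparse for a stable ratio.
4. Calculate log2(Med7-MNase/free MNase) for each genotype, and subtract the wild-type value from the mutant value.
5. Plot those differences, and compare the two genotypes' enrichment across your list with a Wilcoxon test.

A reproducible downward shift supports reduced Mediator association at these genes. Describe it as relative enrichment, since these data don't give absolute occupancy.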